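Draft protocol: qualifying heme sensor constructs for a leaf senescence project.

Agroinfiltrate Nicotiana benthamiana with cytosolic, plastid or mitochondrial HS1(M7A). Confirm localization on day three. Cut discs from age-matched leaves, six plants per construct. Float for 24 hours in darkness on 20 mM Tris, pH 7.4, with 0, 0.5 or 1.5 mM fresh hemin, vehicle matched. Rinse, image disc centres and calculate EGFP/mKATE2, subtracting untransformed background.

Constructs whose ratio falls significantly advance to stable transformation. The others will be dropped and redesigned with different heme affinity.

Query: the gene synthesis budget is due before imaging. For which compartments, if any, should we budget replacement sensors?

Replacement makes sense only if a flat ratio means the affinity is wrong. Heme binding quenches EGFP relative to mKATE2, so the test assumes that hemin in the bath raises labile heme around each sensor. Localization checks, matched leaves and background subtraction cover mistargeting, age and much of the autofluorescence, but none establishes delivery.

Hemin aggregates and sticks to walls and membranes, and the cuticle favours entry at the cut edge, away from where imaging happens. Living tissue also acidifies its apoplast, which should make hemin less soluble there despite the Tris outside. Whatever enters then meets cells with 24 hours to respond. They can bind it, degrade it through plastid heme oxygenase, and reduce their own synthesis through feedback on aminolevulinate production. The cytosol seems likeliest to see a rise. Plastids and mitochondria lie behind further membranes, and plastids house the degradation machinery, so a good sensor in either could stay flat, although labs report mixed results on how well hemin from a bath reaches sensors in leaves.

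Could an organellar sensor instead be saturated already? That is possible, but it would give the same flat result, as would one that binds too weakly. This screen could not even tell me which way to change the affinity. A falling ratio is also ambiguous, since darkness and hemin stress can shift compartment pH, and acidification dims EGFP.

I think discarding a working organellar sensor is a substantial risk, though I cannot predict each compartment's occupancy. I would budget no affinity replacements for any compartment now, and drop nothing for failing to respond to hemin. I would spend the money on two changes: qualify the constructs by shifting internal synthesis up with aminolevulinate and down with succinylacetone, and include a matched sensor unable to bind heme in each compartment, to show that any ratio change depends on binding.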